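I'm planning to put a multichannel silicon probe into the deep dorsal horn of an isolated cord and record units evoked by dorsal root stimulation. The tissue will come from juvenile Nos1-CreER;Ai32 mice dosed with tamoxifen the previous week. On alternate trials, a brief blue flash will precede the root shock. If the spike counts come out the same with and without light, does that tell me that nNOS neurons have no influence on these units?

Unchanged counts could simply mean that I never recruited the nNOS neurons. A week after induction, modest flashes barely depolarize them and evoke no spikes, whatever instrument is listening downstream. Their photocurrents are far larger two weeks later.

I need to allow about three weeks after tamoxifen, then patch fluorescent cells in this preparation to confirm that my flash fires them. I'll start with one flash every ten seconds, since faster rates can fail even in constitutive lines. The probe experiment goes on the calendar after that firing check.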